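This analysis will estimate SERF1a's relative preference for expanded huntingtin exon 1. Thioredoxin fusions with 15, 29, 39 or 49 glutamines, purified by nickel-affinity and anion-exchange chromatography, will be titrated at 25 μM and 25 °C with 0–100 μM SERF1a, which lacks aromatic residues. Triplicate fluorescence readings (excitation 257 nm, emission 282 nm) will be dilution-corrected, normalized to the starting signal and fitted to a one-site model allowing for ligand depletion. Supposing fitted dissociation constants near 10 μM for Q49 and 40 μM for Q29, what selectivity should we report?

A one-site fluorescence titration assumes a soluble receptor whose signal changes in proportion to occupancy, and a titrant that neither emits nor absorbs appreciably. These wavelengths mainly report phenylalanine, which is present in huntingtin's N-terminus and in thioredoxin. SERF1a has no aromatic residues, so it adds little fluorescence or inner-filter attenuation. The fusion's own absorbance is essentially accounted for by normalization and dilution correction, and a constant tag signal reduces the fractional change without shifting the fitted constant.

Expanded polyglutamine might violate the solubility assumption, since aggregation would change both scattering and the concentration of available sites. However, thioredoxin strongly slows aggregation, and a substantial fraction would have to assemble during the titration to manufacture a fourfold difference. That is unlikely with fresh, uncleaved fusions at 25 °C.

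Thioredoxin could also bind the basic SERF1a or hinder access to huntingtin. Yet the tag and its junction are identical in every construct, so shared binding would tend to blur a length preference. Creating one would require a strongly length-dependent tag interaction, which nothing here suggests.

The concentration range is adequate, reaching roughly 90% occupancy for Q49 and 70% for Q29, and the model handles depletion at 25 μM receptor. The selectivity to report is therefore 40/10, or about fourfold in favour of Q49 over Q29, equivalent to roughly 0.8 kcal/mol. It should be described as a ratio of apparent affinities for the thioredoxin fusions, with uncertainty propagated from both fits.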